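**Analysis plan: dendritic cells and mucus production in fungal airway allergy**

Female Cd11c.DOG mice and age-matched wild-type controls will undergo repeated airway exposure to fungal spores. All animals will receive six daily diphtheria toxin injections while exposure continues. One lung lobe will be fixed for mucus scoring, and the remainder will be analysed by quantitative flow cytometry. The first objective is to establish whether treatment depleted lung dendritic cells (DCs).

**Primary endpoints.** Success will be judged on absolute numbers of XCR1+ cDC1s and Mgl2+ cDC2s, each expressed as 1 − (mean transgenic count / mean control count). Total MHCII+CD11c+ and CD11b+ DC counts will be descriptive only. We expect little or no decline in either, because a rise in CD64+ inflammatory DCs above control levels can offset all the conventional cells lost.

**Gating.** Macrophage exclusion will use combined markers so that CD64+ DCs are retained. CD11b+ DCs will be classed as CD26-high cDC2s or CD26-low CD64+ inflammatory DCs before Mgl2 is assessed. Inflamed controls will fix all boundaries.

**Supporting checks.** Subset numbers and proportions will appear beside totals. Because prior evidence covers a single model and time point, we will test for the offset by partitioning each total's change among its subsets and unclassified cells. Persistence of cDC1s, plasmacytoid DCs and alveolar macrophages will flag possible treatment failure.

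**Interpretation.** Mucus differences will be reported as accompanying altered DC composition and alveolar macrophage loss, without attribution to any one subset.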